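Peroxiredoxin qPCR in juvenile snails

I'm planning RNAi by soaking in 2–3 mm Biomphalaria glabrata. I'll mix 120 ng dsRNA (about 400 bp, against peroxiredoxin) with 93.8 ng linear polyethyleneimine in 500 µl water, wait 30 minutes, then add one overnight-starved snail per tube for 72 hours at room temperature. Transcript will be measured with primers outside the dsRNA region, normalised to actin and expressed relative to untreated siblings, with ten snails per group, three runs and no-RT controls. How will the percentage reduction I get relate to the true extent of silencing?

Your percentage will capture everything that differs between treated snails and their siblings, so the first question is whether polymer or dsRNA could lower peroxiredoxin regardless of sequence. Polyethyleneimine can damage membranes, and long dsRNA can provoke innate responses in molluscs. However, you have only about 0.19 µg/ml polymer, much of it complexed, well below the several µg/ml or more that typically harms cultured cells. To mimic substantial silencing, it would have to roughly halve peroxiredoxin relative to actin across the animal. That seems unlikely, and mild stress would more probably induce an antioxidant gene, hiding some knockdown.

Housing could matter more. Three days unfed in 500 µl, with waste accumulating, could shift both peroxiredoxin and actin. This cancels if the untreated siblings are also starved and held singly in tubes, but snails taken straight from the tank would give an unreliable baseline.

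Carried-over dsRNA could in principle serve as template and conceal silencing, which no-RT controls would not reveal. Your primers lie outside the dsRNA region, so that route is closed.

With identically housed siblings, I would expect the percentage to be a reasonable estimate of the true transcript reduction at 72 hours, averaged over the tissue you extract. It is unlikely to be substantially inflated by the carrier. Tissues that take up the complexes well may be silenced more strongly than that average, and protein loss may lag behind. To demonstrate sequence specificity, include an unrelated dsRNA of similar length with the same polymer dose. I expect it to read close to untreated, but if it shifts, use it as your baseline.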